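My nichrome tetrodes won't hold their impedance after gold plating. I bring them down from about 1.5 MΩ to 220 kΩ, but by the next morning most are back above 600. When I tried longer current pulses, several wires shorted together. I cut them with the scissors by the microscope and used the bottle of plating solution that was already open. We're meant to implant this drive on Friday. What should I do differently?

Most likely the gold is adhering poorly, because of dirty or crushed tips or old solution. Longer pulses just grow bridges between wires.

1. Recut with sharp, fine serrated scissors reserved for tetrodes, then rinse in ethanol and distilled water.
2. Use fresh gold solution, ideally diluted 1:3 with 1 mg/mL polyethylene glycol to discourage bridging.
3. Plate at about 0.1 µA, electrode negative, in pulses of 1 to 5 seconds, stepping down to 250 kΩ at 1 kHz.
4. Rinse, check for shorts, and recut any bridged tetrodes.

Try two tetrodes today, comparing readings tonight and tomorrow after several minutes in saline, since dry tips read high. Rebound to 350 kΩ is fine. If they still climb, replate Friday morning. A stable 500 kΩ beats a short.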